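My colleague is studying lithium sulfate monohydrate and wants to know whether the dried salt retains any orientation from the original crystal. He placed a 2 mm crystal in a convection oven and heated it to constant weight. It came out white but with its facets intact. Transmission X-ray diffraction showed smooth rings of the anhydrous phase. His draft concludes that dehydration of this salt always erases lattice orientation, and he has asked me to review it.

The rings show that this specimen is largely unoriented, but the general conclusion needs a test at much smaller size. Gypsum illustrates why. At just 1–2 mm, it dehydrates to essentially random bassanite inside a preserved outline, although micrometre grains retain their orientation. Water held inside the larger crystal apparently dissolves and redeposits the solid, beyond the reach of oven convection. Whether lithium sulfate does likewise has to be checked directly.

I recommend the following work, of which the first item matters most.

1. Grind unheated crystals to micrometre grains, and dry them in an open dish beside intact ones. Grinding the existing product would tell us nothing about orientation already lost.
2. Calculate conversion as percentage weight loss over 14.1, the theoretical water percentage of this salt. Protect the products with dry nitrogen.
3. Load the fines onto carbon-coated TEM grids, using absolute ethanol only after confirming that it leaves them unchanged. Record short electron diffraction exposures across several grains. A single-crystal pattern from a porous grain descended from one crystal would support inherited orientation.
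4. Repeat an exposure to see whether spots fade or rings emerge, and identify any new phase. Dose limits for bassanite cannot be assumed here.
5. Turn the intact specimens through a complete revolution in 5° increments, using an area detector, and derive pole figures.
6. Interrupt one run while the crystal is still transparent. Internal pockets and haphazard crystallites seen in transmitted light would favour growth from retained water, though shrinkage cracks can also cause misorientation.

Any exact orientation relationship will require indexing both phases in stated cell settings. If the two sizes disagree, he should measure intermediate thicknesses on one instrument, so that size is separated from technique. For now, the draft should restrict its claim to the crystal he measured.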